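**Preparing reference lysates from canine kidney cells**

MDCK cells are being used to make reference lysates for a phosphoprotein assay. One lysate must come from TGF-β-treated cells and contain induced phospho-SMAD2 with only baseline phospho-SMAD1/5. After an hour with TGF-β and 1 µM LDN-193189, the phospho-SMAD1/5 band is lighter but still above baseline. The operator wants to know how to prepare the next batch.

Keep the LDN-193189 and supplement it with 0.125–0.25 µM SB-431542. A leftover band need not mean bad stock, because a dose that fully blocks BMP signaling only partly blocks this TGF-β response. Light inhibition of TGFBR1 removes the rest with little effect on SMAD2, whereas 10 µM SB-431542 suppresses both. These amounts come from a few human and mouse mammary lines, so titrate in MDCK cells. Accept the lowest addition at which phospho-SMAD1/5 matches unstimulated cells and phospho-SMAD2 roughly matches cells given only TGF-β.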